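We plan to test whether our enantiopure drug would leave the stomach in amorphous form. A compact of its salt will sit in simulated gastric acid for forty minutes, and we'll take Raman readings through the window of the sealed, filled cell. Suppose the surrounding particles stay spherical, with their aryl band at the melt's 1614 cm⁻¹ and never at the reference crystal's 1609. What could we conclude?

Many reviewers would ask whether drying had altered the particles, but yours remain submerged throughout. The weak point is that a single number would have to establish identity. Whatever else yields that number is silently added to the thing you hoped to see. On native gels, a green fluorescent fusion of the enzyme SOD1 migrates so near the host cell's own enzyme that both activities are assigned to the fusion.

In your cell, amorphous drug could be receiving the credit for a second crystal form. Your drug could have an unreferenced polymorph whose aryl band is also at 1614 cm⁻¹. Roundness adds no assurance, because drug droplets can sometimes crystallize in about twenty minutes and keep their outline. You might thus predict rapid intestinal dissolution for material that had already crystallized.

You could conclude only that the band differs from that of your reference crystal, leaving both amorphous drug and other polymorphs open. To go further, follow the compact's surface, the turbid liquid and any opaque halo separately across the forty minutes. Compare complete spectra, watching 2850–3100 cm⁻¹ for shifts and shoulders. At each place and time, test for a lattice by second harmonic imaging at several polarizations, mapped against Raman because the salt may also respond. Take any suspected polymorph to powder diffraction, remembering that drying for that step may change it. Write "amorphous" only where the entire spectrum agrees with the melt and the lattice test is negative.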